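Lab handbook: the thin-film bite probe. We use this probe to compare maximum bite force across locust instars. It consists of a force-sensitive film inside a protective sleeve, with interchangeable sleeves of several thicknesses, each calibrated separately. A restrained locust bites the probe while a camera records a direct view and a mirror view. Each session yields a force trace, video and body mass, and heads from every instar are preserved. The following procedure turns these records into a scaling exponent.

1. Use several sleeve thicknesses within every instar. With just one, smaller locusts always open wider, and angle cannot be separated from mass.

2. Locate the joint axis, contact point and opening angle θ in the paired views. Divide force by the cosine of the angle between bite direction and sensing axis. Multiply by contact out-lever over tip out-lever, both perpendicular to the joint axis, and correct any differences in probe leverage. These errors can bias the exponent as much as gape does.

3. Measure head anatomy for each instar, and rotate the mandible geometrically to obtain fibre length L, pennation φ and effective in-lever Li. All three change with opening:

   F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

   V is muscle volume, Lopt optimal fibre length and Lo out-lever. Take peak stress σ and shape β from locusts or a close relative.

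4. Fit the angle at which L equals Lopt separately for each instar by nonlinear least squares. Aim for eight or more animals within about 25% of each anatomical specimen's mass. This step matters most, because a small locust stretched around the probe may be nearer its optimum than an adult with almost closed jaws. A shared curve could then reverse the correction.

5. Regress the fitted angles on mass, and use one optimum only if the data support it. The evidence for a shift comes from one ant species, and locusts may differ.

6. Divide each curve by its maximum to get f, divide each standardised force by its f, and refit. This compares all instars at peak.

7. Confirm that scatter shrinks, residuals lose their dependence on angle, and any trend in optimum survives removing sparse instars. A good fit is not independent validation, and the model assumes maximal activation, negligible passive force and size-independent σ and β. For a direct check, measure some additional individuals across all sleeves.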